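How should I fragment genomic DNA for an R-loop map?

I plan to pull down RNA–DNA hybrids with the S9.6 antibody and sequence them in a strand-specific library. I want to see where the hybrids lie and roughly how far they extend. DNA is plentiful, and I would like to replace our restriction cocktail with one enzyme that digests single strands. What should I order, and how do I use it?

Order mung bean nuclease (TaKaRa). Digest purified genomic DNA with 5 U per 100 µl overnight at 37 °C, extract with phenol-chloroform, and sonicate to about 250 bp. Then do your S9.6 pull-down and make a single-stranded DNA library. Include an aliquot pretreated with RNase H, which should lose the signal.

The catalogue will make S1 nuclease look equivalent, because it also digests single strands. Don't substitute it at this dose. With Arabidopsis DNA, mung bean nuclease gives strongly strand-specific maps that agree closely with restriction-based ones, whereas the same dose of S1 gives much poorer agreement and weaker enrichment at known peaks. The reason for the difference is unsettled.

Dropping the cocktail makes sense for your question, since it leaves most peak edges at restriction sites. Mung bean digestion plus sonication greatly reduces that bias and shortens most peaks.

If you work on another organism, begin with these same mung bean conditions, confirm RNase H-sensitive enrichment at a few known loci, and then sequence.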